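One patch on HIV integrase binds both viral RNA and the host protein INI1. Mutations chosen to remove RNA binding remove both interactions, so their effects cannot be assigned to RNA, even when the protein folds properly.

Similarly, acidic substitutions that disable a secretory protein's export signal can prevent sugar attachment next door in cell-free translation, possibly because the transferring enzyme recognises the site less well. In both cases, one edit produces two defects.

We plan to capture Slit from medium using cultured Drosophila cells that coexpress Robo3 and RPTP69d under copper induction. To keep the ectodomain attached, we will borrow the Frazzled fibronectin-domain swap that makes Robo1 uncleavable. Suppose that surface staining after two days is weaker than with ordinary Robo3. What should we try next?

Replacing whole domains risks discarding their other jobs. Our counterpart of INI1 or the sugar is RPTP69d, which no longer detectably binds swapped Robo3 or raises its surface level. Weak staining could wrongly suggest that shedding helps display. Unlike those mutations, this one also misses its target: cleavage continues, so restoring binding would not suffice. Try this unvalidated redesign.

1. Locate Robo3's own cut by mass spectrometry of the new terminus.
2. Make small substitutions there, retaining native fibronectin domains where possible.
3. Require less cleavage and less released ectodomain at matched expression.
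4. Keep only variants that bind Slit and RPTP69d and gain surface expression with RPTP69d.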